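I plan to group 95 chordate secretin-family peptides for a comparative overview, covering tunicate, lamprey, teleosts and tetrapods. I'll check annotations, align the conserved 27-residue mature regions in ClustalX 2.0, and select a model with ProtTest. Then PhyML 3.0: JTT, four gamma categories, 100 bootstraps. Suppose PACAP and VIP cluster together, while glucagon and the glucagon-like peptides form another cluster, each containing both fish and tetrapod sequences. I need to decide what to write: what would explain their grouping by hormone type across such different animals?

Twenty-seven residues provide few informative sites for 95 sequences, so many bootstrap values will be modest, and fine branching could change with the method, the model or a nucleotide alignment. For that to affect my interpretation, though, peptides would have to swap between the two broad clusters. That is unlikely. PACAP and VIP are identical at roughly two thirds of their core positions and are much less like glucagon, a contrast visible in the alignment itself. Precursor organisation agrees independently: glucagon and the glucagon-like peptides are encoded together in proglucagon, while PACAP and VIP come from separate, similarly organised genes. The broad grouping is sound enough for this overview.

The explanation is that the duplications producing these hormone lineages came before the split between ray-finned fish and the ancestors of tetrapods. Both groups inherited the already distinct copies, so fish PACAP is more closely related to human PACAP than to glucagon from the same fish. Had the hormones arisen separately within each animal lineage, the sequences would tend to group by lineage instead. The need to keep binding their respective receptors has preserved their characteristic residues.

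I'll write: "The peptides group by hormone type because the PACAP/VIP and glucagon lineages arose through ancient gene and exon duplications, before teleosts and tetrapods diverged, and have since been conserved by purifying selection in both groups."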